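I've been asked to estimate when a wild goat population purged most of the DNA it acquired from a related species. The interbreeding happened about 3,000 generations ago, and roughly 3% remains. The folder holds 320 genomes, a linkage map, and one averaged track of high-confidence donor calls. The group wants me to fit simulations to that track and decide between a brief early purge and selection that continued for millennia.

This track averages whichever tracts were detectable, favoring long ones where recombination is low. That could erase or reverse the positive fine-scale correlation with recombination that prolonged selection leaves, and I'd wrongly conclude that purging stopped.

So I'll first vary callers and posterior thresholds, grid by genetic distance, and correlate maximal overlap Haar wavelet coefficients between maps, then against recombination. I expect weak agreement around 100 kb and solid agreement only across several megabases, though that needs checking in goats. I'll fit only the consistent scales. If only broad ones survive, timing may remain unresolved.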